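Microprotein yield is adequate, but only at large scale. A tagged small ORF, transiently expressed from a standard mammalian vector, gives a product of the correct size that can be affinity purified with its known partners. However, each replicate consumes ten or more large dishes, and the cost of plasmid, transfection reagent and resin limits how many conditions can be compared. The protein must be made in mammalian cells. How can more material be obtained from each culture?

I'd move to suspension HEK293 cells, such as Expi293F, transfected with PEI. A 30 to 50 mL culture holds roughly as many cells as five to ten 15 cm dishes. Start near 3 million cells/mL with 1 µg DNA and 3 to 4 µg PEI per mL, and compare harvests at 48 and 72 hours. PEI costs very little, but you will need a shaker in a CO2 incubator.

These changes also work in dishes and can be screened in six-well plates:

- Improve the cassette with a strong Kozak sequence, optimized codons, an intron and WPRE, since bare small ORFs often express poorly. If yours comes from within a larger coding sequence, also try restoring its native upstream sequence with the upstream ATGs mutated. This may reduce scanning past the start codon, though it won't help every ORF.
- Add 2 to 4 mM valproate or butyrate the day after transfection to boost transcription.
- Check turnover with 10 µM MG132 for four hours. If the band rises sharply, try a GFP or HaloTag fusion at either end to stabilize it.
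- Blot equivalent fractions of lysate, pellet, flow-through and eluate. Product in the pellet calls for better extraction, such as 1% DDM, while an empty flow-through means you can try less resin.

For many conditions with one bait, an inducible piggyBac pool takes two to three weeks and eliminates repeat transfections.

Judge improvements by partner recovery too. Once endogenous partners are saturated, more complex requires more cells or coexpression of those partners.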